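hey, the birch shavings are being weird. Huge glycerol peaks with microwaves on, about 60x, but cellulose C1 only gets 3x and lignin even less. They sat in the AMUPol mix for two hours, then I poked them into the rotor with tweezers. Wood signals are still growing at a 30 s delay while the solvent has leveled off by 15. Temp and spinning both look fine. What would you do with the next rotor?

I'd grind the birch much finer, and finish grinding in the AMUPol mix. A solvent enhancement of 60 with slow wood buildup suggests the radical is fine but isn't reaching most of the cell walls. Soaking alone may not get it there, however long you wait.

Grind briefly under liquid nitrogen, since prolonged ball milling damages cellulose crystallinity. Add just enough of the same mix to make a damp paste and work it in with a mortar and pestle, taking 10 to 15 minutes as a starting guess for wood. Soak overnight in the fridge, then spin it into the rotor and remove free liquid. If you need intact wood, cut thin cross sections and use a few gentle vacuum cycles to draw solution in, though the gain may be smaller.

Higher C1 enhancement and faster buildup will tell you it worked. If it barely improves, regrind, then try 10 to 15 mM AMUPol in 90:10 D2O/H2O, which soaks in more easily and removes the glycerol overlap. Set the delay to about 1.3 times the wood's buildup constant.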